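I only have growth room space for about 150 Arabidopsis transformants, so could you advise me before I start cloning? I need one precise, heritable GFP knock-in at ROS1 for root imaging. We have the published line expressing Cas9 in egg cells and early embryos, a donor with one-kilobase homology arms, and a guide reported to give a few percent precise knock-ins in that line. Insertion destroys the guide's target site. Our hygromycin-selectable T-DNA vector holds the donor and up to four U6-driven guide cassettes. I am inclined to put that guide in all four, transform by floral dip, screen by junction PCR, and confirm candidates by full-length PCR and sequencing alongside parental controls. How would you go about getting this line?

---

Space for 150 plants should be enough if they are all true transformants. At a precise knock-in rate of three percent, four or five events are expected, and the chance of none is 0.97 raised to the power of 150, or about one percent. Even at a one percent rate, the chance of at least one is about 78 percent.

Four copies of the guide would help only if guide supply were limiting. They all address the same site, and once end joining mutates that site, extra guide generally cannot reopen it. The reported rate is already adequate, so identical cassettes add recombination-prone repeats for an uncertain gain. Recutting of a successful knock-in is no concern, because insertion destroys the target.

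The arithmetic does depend on selection, however. The standard egg cell and early embryo Cas9 lines were themselves made with hygromycin resistance. If this line retains it, seedlings will survive hygromycin whether or not they received the donor. Floral dip typically transforms around one percent of seed or less, so 150 survivors might include only one or two real transformants. At three percent each, the chance of obtaining a knock-in would fall to roughly five percent.

Junction PCR can also give misleading positives when only one end recombines properly or the donor copies flanking sequence and integrates elsewhere. The planned full-length PCR and sequencing, with primers outside the homology arms and parental controls, should distinguish those events from a precise insertion.

The main risk is therefore a shared selection marker, which is likely, though unconfirmed for this seed stock. Before cloning, sow the Cas9 parent on hygromycin beside wild type, and unless it proves sensitive, replace the vector's marker with one the parent lacks, such as Basta resistance. Then build the donor with one guide cassette, dip, screen about 150 transformants as proposed, and recover homozygotes from the progeny of confirmed plants. With working selection, the odds of a heritable line are good.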